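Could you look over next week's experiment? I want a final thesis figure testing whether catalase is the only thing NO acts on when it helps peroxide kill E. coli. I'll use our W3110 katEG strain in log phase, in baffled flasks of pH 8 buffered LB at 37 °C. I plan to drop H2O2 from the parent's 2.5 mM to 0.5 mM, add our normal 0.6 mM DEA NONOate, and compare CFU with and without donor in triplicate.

Please bring the donor down too. At that peroxide level, 0.6 mM DEA NONOate does not sensitize a catalase mutant, but 0.06 mM does. Your figure would appear to show that catalase is the only target, and that conclusion would be wrong.

NO also promotes killing through blocked respiration and the flavin reductase Fre. In wild type, about 0.03 mM donor is enough to stop respiration, whereas nearly complete catalase inhibition takes your normal dose. Why that larger amount fails in the mutant hasn't been settled. Excess NO might protect the cells, or the vehicle or breakdown products might suppress killing. You can go ahead without resolving that.

First, check that 0.5 mM H2O2 by itself holds your strain's growth without reducing CFU, and adjust it if necessary.

Second, divide each culture into six flasks. Give two no donor, two 0.06 mM and two 0.6 mM, and put peroxide in one of each pair. Add the reagents once, and plate at the start and at 45 minutes. Donor at 0.06–0.15 mM works under your growth conditions, but pH and gas loss affect NO exposure, so tune it on survival in your own flasks.

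Third, express each count as a fraction of its starting value. For each donor dose, multiply the donor-only fraction by the peroxide-only fraction. You have sensitization when the combined fraction is lower than that product by more than the spread of your triplicates.

Fourth, delete fre in the katEG background and repeat. Low-dose sensitization should almost disappear, which ties it to this pathway.

If you see nothing at either dose, broaden both titrations and the sampling times, and claim at most that sensitization was undetectable. If your normal dose does sensitize in your flasks, keep it. If only the low dose does, as I expect, build the figure around that dose and show the high one beside it.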